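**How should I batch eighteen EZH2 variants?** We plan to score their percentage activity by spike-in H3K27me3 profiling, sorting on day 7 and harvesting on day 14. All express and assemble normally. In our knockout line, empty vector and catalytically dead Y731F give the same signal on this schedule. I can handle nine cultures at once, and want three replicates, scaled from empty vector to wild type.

**Best answer.** Every batch will depend on its zero, so first ask whether that control does something of its own. If so, it can swallow the effect being measured, as when light alone, possibly by distraction, erases the maze preference of control mice in optogenetics. With EZH2, unrescued cells can keep extra methylation, probably through raised EZH1, which depresses variant scores.

However, that error requires empty vector to sit above dead rescue. Yours coincide, so either serves.

Run six variants per batch with wild type, empty vector and control-guide cells. Three batches make one replicate, so schedule nine, reshuffling variants between replicates. Score each against its own batch's empty vector and wild type.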